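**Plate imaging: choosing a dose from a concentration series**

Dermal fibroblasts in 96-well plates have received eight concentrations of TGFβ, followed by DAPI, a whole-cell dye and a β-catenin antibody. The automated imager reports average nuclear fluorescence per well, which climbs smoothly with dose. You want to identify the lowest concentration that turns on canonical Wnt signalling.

**Problem:** The curve may only track abundance. TGFβ can build up β-catenin across a fibroblast, nuclear and "active" pools included, while Wnt targets remain uninduced.

**Fix:** Reanalyse individual cells as (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), taking backgrounds from secondary-only wells. Plot this against dose. Include APC siRNA wells, which should exceed their non-targeting controls. Doses that brighten nuclei without increasing the ratio give no imaging support for activation.

**Check:** Reports on TGFβ conflict, so test any chosen dose with a TOP/FOP reporter in matched serum.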